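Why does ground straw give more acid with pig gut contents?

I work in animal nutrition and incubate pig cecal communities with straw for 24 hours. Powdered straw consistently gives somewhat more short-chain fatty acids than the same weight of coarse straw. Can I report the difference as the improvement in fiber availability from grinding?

Not yet, because grinding also changes the microbes' physical surroundings. Inedible particles can slightly boost a gut community's acid output, with smaller ones doing more, even after 24 hours in 5% glucose.

Incubate the same pigs' inocula with washed beads matching both straw sizes, at several loads from 0 to 500 mg per 2 mL. Supply equal glucose throughout, or starvation will mask any response. Compare the bead and straw size differences within animals at similar surface area. Reports conflict, and pig communities may behave differently, so check yours before crediting availability alone.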